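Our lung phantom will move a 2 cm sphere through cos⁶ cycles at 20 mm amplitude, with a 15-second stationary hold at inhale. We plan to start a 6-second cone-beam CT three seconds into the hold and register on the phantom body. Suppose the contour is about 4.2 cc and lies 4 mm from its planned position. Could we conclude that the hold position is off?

A compact contour from a fast scan of a widely moving object can be deceptive, since positions caught in few projections nearly vanish. During continuous cos⁶ breathing, this sphere's envelope is complete up to 10 mm amplitude, but abruptly falls to about 1.2 times its static volume from 15 mm.

That requires movement during acquisition. Your scan ends nine seconds into a 15-second hold, so every projection sees the sphere in the same place, and 4.2 cc is simply its true volume. Provided that 4 mm exceeds your normal registration uncertainty, yes, report it as a real offset in the hold position.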